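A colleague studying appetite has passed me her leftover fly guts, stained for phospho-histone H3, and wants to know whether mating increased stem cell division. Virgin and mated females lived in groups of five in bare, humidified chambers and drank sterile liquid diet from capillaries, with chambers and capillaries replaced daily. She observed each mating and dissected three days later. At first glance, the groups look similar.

A mating effect is measured against virgins, so anything that stimulates virgin guts can conceal it. On solid food, that can be microbial slime, which probably builds up because virgins have no larvae working the surface. In that setting I would inspect the vials and suppress any film in both groups before believing a null.

These flies, however, drank sterile liquid from fresh capillaries in fresh chambers. Neither group had a food surface for slime to cover or larvae to churn. I have no reason to request extra Nipagin or a repeat on different food.

I will count the slides blind, average the mitoses per gut within each chamber, and treat chambers as replicates. She will get the absolute counts and the mated/virgin ratio with its 95% confidence interval. Before unblinding, we will agree on the smallest increase that matters. If the interval excludes it, I will report no appreciable increase at day three on this diet. If it spans both that increase and no change, I will call the result inconclusive.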